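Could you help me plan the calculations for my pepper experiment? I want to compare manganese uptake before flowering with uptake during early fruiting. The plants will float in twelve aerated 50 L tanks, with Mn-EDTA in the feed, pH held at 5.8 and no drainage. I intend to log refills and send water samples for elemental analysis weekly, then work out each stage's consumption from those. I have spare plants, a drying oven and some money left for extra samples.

Spend that money on plant tissue. Of the manganese that disappears from a tank, the share not found in the crop can be zero or more than half. EDTA, your pH setting and good balances for other nutrients offer no guarantee. The share may also shift with growth stage, so water samples could suggest a rise in uptake that never happened. Evidence on stage effects is thin, and you will need to check your peppers directly.

1. Assign replicate tanks to a preflowering harvest and an early-fruiting harvest. Analyze some spare transplants to establish starting content.
2. Measure the fresh feed's actual composition. For each tank, add up what enters through the first fill, refills and pH adjustment.
3. At each harvest, record the remaining liquid volume and sample it.
4. Split the plants into young leaves, mature leaves, stems, roots and any flowers or fruit, keeping fallen material too. Dry and weigh each part, then have it analyzed for manganese and several other elements.
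5. Sum dry mass × concentration over all parts to get plant content. Vegetative uptake is first-harvest content minus transplant content, and uptake over the next stage is second-harvest content minus first-harvest content. Base your comparison on these numbers.
6. For each tank, compute recovery = (uptake since transplanting + final concentration × final volume) / total input.
7. Compare elements. If they all deviate together, recheck volumes and drying. If one exceeds 110%, look for an excess in the fresh feed. If manganese is low while most others lie between 90 and 110%, suspect a loss specific to manganese.

Describe any such loss as unaccounted for, and resist attributing it to root storage. Analyzing an acid rinse of the tank walls might help locate it.

For any week without tissue data, depletion gives you only a ceiling on uptake. Please do not scale it by a fixed factor, even one from your other growth stage.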